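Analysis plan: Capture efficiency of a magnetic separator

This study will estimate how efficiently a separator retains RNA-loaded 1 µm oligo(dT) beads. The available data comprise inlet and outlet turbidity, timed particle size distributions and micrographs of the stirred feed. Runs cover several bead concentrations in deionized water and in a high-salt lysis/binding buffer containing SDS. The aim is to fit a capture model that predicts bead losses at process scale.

These signals arise from whatever particles the feed contains at that moment, whether single beads or agglomerates. In water, loaded beads can reach roughly 3–6 µm within minutes despite stirring, growing larger at higher concentration. In the SDS buffer they stay near 1.1 µm, contrary to what salt screening predicts. Water runs will therefore not serve as the single-bead reference.

We will first plot volume median against time for each liquid, beginning with the highest concentration, and check it against the micrographs. The primary fit will use only buffer runs with stable, single-bead feeds, with capture calculated as 1 − C_out/C_in.

Agglomeration both improves capture and reduces turbidity per unit mass. Runs with enlarged or drifting sizes will therefore be modelled separately using their measured distributions, or repeated in buffer after probe sonication (one minute, about 50 kW/m³, 0.4 L). Repeats will include sizing every five minutes and a binding capacity check.

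Because salt and SDS change together, we will attribute differences to neither alone. Predictions for lysates and dilute buffers will require their own measurements.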